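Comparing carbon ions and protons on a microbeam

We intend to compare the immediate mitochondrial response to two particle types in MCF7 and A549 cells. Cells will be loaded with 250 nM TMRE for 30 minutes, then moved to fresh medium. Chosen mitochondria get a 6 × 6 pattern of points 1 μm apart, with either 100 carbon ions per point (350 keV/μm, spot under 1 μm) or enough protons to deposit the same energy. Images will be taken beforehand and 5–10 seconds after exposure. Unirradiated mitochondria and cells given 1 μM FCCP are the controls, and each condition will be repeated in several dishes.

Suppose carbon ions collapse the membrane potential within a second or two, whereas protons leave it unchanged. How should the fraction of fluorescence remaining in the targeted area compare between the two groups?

TMRE is a mobile cation held in mitochondria by their membrane potential. When that potential collapses, the dye leaves and diffuses away from a region this small within seconds, so imaging at 5–10 seconds should capture most of the loss. Mitochondria that stay polarised retain it.

The beam could also dim the area by destroying dye, so it is worth estimating how much. Each point receives 35 MeV per micrometre of depth, which averages to roughly 6 kGy across the pattern. That is an enormous biological dose, but it generates only a few millimolar of radicals in total. These react mostly with proteins, lipids and metabolites, which outweigh the dye by very roughly a thousandfold, and direct ionisation hits only a tiny fraction of molecules as small as TMRE. Dye destruction should therefore be a few percent or so, far too little to imitate a collapse. The protons also deposit the same energy, so radiolysis would not selectively darken the carbon group. Bleaching from imaging is shared by both groups and the unirradiated controls.

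The fraction of fluorescence remaining should be much lower after carbon ions. In both cell lines, carbon-targeted areas should fall to a small fraction of their starting signal, approaching the FCCP level, while proton-targeted areas should stay close to 1, like the unirradiated mitochondria.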